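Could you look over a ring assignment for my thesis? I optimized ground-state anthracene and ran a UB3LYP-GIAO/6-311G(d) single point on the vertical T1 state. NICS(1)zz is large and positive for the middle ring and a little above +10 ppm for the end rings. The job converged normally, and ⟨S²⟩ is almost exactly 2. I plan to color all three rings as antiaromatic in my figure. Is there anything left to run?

Hold off on the end rings, which may be nonaromatic. UB3LYP overstates T1 NICS(1)zz in small acenes by about 10 to 30 ppm against full π-space CASSCF, even with negligible spin contamination. Run state-optimized CASSCF(14,14)-GIAO in Dalton with your present geometry and basis, and label any ring within a few ppm of zero nonaromatic. If that is too expensive, add UHF-GIAO, whose error tends to go the opposite way. Keep assignments on which UHF and UB3LYP agree. If they give modest values of opposite sign, report both and write "probably nonaromatic."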